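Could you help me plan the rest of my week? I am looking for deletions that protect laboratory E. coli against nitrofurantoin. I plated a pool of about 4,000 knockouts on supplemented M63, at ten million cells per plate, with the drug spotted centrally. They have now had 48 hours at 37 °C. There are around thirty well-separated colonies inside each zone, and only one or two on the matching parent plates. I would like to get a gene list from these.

Most people would pick those colonies now and send them for sequencing, and that is the right move. A longer wait matters with sulfonamides, whose resistant mutants can take about a week to show inside the zone even though the lawn looks finished. Nitrofurantoin is not a sulfonamide. For other antibiotic classes under your conditions, 48 hours is generally enough, and you already have a clear excess over the parent plates.

Today, photograph the plates and pick the separate colonies within each zone. Thirty per plate is comfortably below the usual ceiling of about 48, so take them all.

Next, identify the deletion in each colony by sequencing. Put a gene on your list only if at least two separate colonies carry it, since a lone colony could owe its survival to an unrelated mutation.

Finally, mix each candidate 1:500 with the parent, repeat the 48-hour assay, and test four colonies from inside the zone. Treat three or four recoveries of the mutant as strong confirmation. Bear in mind that a deletion can also affect neighbouring genes when you interpret the list.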